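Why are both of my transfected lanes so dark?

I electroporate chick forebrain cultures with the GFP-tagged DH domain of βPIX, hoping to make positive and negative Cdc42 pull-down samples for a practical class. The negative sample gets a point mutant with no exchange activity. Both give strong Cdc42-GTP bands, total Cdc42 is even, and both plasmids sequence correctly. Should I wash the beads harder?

Bands like these can arise when both fragments free the cell's own exchange factors (GEFs). Active non-muscle myosin II inhibits Dbl-family GEFs by binding their DH domains. Your mutant can still compete for myosin, so its signal may be real Cdc42-GTP, which harder washing won't fix.

First, add a GFP-only culture, since comparing the fragments with each other hides whatever they share. Match expression, medium and harvest time. Divide pulled-down by total Cdc42, then divide by the same ratio for GFP alone. Similar rises with both fragments suggest a noncatalytic effect. If GFP alone is equally dark, look into bead background or high basal activity.

Next, immunoprecipitate endogenous βPIX with an antibody that binds outside the DH domain, and blot for myosin IIB. Displacement predicts less myosin per unit of βPIX, although active Cdc42 can itself separate the pair. For an independent way to release GEFs, try 50 µM blebbistatin for 30–60 minutes.

The evidence is limited and labs disagree, so run these checks in your chick cells before the class. GDP-loaded lysate makes a safer negative sample.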